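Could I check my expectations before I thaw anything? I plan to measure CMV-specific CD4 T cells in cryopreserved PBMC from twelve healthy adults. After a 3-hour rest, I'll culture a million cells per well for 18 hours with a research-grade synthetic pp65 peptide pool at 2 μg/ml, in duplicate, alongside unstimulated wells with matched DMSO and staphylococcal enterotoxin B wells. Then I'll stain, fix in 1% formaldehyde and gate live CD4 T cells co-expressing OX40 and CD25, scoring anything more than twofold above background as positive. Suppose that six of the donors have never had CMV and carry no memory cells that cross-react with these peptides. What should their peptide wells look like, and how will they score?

The OX40/CD25 assay was developed on fresh whole blood stimulated for about two days. It relies on working antigen-presenting cells, responsive memory T cells and little spontaneous co-expression of the two markers. Well-preserved, rested PBMC generally retain these properties. Peptides need little processing, and 18 hours is enough to reveal recall responses while limiting bystander activation. Thawing damage would mainly weaken true responses, and the enterotoxin wells will expose any gross failure.

The method also assumes that the antigen preparation is otherwise inert, which raises the question of endotoxin in research-grade peptides. Endotoxin activates monocytes, whose cytokines can influence T cells. To change the score, however, it would have to more than double the double-positive population overnight, and strong co-expression depends mainly on T-cell receptor signalling. Chemically synthesised peptides also involve no bacterial expression step and contribute little endotoxin at 2 μg/ml. Both the likely dose and the indirect mechanism make this an improbable source of positives.

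Background is the other consideration, since regulatory T cells and recently activated cells contribute some double-positive events. These appear equally in the matched DMSO wells. As a rough illustration, 100,000 acquired CD4 cells with a 0.1% background give 100 events, so counting noise would not produce a doubling. The ratio becomes fragile only when background falls to a handful of events, in which case the raw counts deserve inspection.

The six donors' peptide wells should therefore look like their DMSO wells, with a small OX40-positive, CD25-positive population, ratios near one and background-subtracted values near zero. Naive pp65-specific cells are far too rare to register, and cannot expand in 18 hours. All six should score negative while responding strongly to enterotoxin B.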